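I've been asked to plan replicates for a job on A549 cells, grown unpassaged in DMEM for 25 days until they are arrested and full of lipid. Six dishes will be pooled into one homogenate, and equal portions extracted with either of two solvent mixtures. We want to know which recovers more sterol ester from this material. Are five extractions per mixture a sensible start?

These cultures are chosen by appearance, which can promise more than a system delivers. Malaria cysts in a mosquito's gut do that in hot conditions, when many infections never reach the salivary glands. Old A549 cultures likewise look mature while secreting little surfactant and losing cells, and mine may well do so.

But that error needs a conclusion about function, and I'm drawing none. Both solvents receive the same homogenate, dead cells included, and old cultures do accumulate sterol esters. Poor secretion cannot favour either solvent. I'll keep day 25, randomly assign five portions to each mixture, and report the difference in recovery with its confidence interval.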